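A measurement made on a whole sample credits the structure of interest with whatever came along beside it. Microbiologists meet this when they grind up a lymph node and culture it. Bacteria lodged in the capsule and attached vessels form colonies just as those in the immune tissue do, so the count exaggerates entry.

Researchers seeking antibody-like proteins meet it when they keep whatever sticks to a dish of cells. The cells lay down a scaffold, the extracellular matrix, and proteins that grip it pass as cell binders. In both cases, the neighbouring compartment has to be separated before the count means what it seems to.

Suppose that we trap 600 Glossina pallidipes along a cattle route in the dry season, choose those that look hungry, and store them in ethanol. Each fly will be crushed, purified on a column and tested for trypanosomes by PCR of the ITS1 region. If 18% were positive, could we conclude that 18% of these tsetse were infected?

Here too, everything goes into one tube, and the test cannot say where its signal lay. The fly's tissues correspond to the node's interior or the cell surface, and its gut contents to the capsule or matrix. Parasites that were merely swallowed will count as infections, so 18% would probably be too high.

Choosing hungry flies doesn't help much. Tsetse feed as often as every three days or so, and preliminary evidence indicates that trypanosome DNA from a meal lasts up to eight days in the abdomen, but only 24 hours in the head.

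Cut off the head with its proboscis, using a fresh blade, and extract that alone. Although it is a proxy that misses midgut-only infections, it yields Trypanosoma vivax, T. congolense, the symbiont Sodalis and even T. brucei, the last far more often than dissection would suggest. Store the bodies separately, and report the fraction of positive heads.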